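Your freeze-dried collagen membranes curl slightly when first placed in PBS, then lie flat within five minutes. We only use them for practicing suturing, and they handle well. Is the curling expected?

Yes, brief curling is normal for freeze-dried collagen. One face takes up liquid and swells slightly faster than the other, so the membrane bends, then relaxes once it is wet throughout. Since yours flatten within five minutes and handle well, you can keep using them as you are.

Give them five to ten minutes in PBS before you start, and keep them moist while you practice, because they tear more easily at the needle holes as they dry.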